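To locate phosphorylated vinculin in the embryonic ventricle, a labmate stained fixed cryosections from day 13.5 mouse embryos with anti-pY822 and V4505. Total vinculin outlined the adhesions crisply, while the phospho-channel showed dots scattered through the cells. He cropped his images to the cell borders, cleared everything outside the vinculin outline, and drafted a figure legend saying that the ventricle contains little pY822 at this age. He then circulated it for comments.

Images like these arise when two antibodies detect different pools of one protein. In fixed embryonic mouse heart, V4505 labels adhesions but, like V9131, misses the cytoplasmic puncta that hold most pY822. Phosphorylation may alter the protein's folding and obscure the epitope, though this has not been demonstrated. His cleanup probably erased the signal he was seeking, at an age when it is normally strong.

He should withdraw the legend and image complete cells in single high-magnification confocal planes, with alpha-actinin marking myocytes and N-cadherin marking junctions. After subtracting background and setting thresholds on negative controls, he should measure pY822 over the full myocyte area. The junctional mean divided by the cytoplasmic mean will then describe its location.

Whether the dots are real must be decided by removing their epitope. Ideally, he would stain newborn wild-type and Y822F hearts together, expecting puncta only in the wild type. A phosphatase-treated section and another pY822 antibody are less decisive substitutes. Failure to coincide with V4505 is no reason to reject them.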